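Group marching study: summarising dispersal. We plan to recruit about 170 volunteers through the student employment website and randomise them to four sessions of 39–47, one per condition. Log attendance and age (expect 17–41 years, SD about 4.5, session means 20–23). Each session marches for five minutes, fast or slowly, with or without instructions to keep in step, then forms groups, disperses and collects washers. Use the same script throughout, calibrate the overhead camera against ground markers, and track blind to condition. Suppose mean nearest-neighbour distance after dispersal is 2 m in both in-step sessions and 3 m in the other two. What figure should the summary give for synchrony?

The direct contrast is 2 m against 3 m. For that to mislead despite a fixed script, calibration and blind tracking, something else would have to separate the two in-step sessions from the other two by about a metre.

Age is one candidate, since each condition has only one session. However, session means differ by at most three years. Even with the least favourable allocation, spacing would have to change by roughly 0.3 m per year of age, or 1.5 m per standard deviation, to explain the result. That is implausibly steep among mostly young adults randomised from one pool.

Attendance is another, because more people in the same area stand closer together. Nearest-neighbour distance scales roughly with the inverse square root of density, so 47 people rather than 39 would reduce it by about 9%, or under 0.3 m. That falls well short of the observed gap, even if both in-step sessions happened to be the largest.

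The step the controls cannot see is the crowd's influence on itself. A few early movers may set the spacing for everyone, and neighbours' distances are inherently linked. The 170 volunteers therefore do not provide 170 independent estimates. Such session effects could contribute, but the same 1 m gap at both marching speeds favours synchrony as the explanation. This limits the precision that can be claimed without giving a reason to adjust the estimate up or down.

The summary should report that mean nearest-neighbour distance was about 1 m smaller after in-step marching, 2 m versus 3 m, or about one third closer, at both speeds. No age correction is warranted. The figure should be identified as a comparison of two sessions with two, without a narrow confidence interval calculated as though individuals were independent.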